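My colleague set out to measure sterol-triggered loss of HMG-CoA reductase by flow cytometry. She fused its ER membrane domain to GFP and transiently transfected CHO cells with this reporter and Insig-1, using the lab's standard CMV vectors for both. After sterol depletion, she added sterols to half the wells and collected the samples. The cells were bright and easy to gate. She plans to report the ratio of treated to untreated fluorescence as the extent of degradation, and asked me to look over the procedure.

The reporter is driven by CMV, just like Insig-1, and those bright cells may contain more of it than they can dispose of. Insig-1 only recruits the machinery. The ligases and extraction factors come from the cell, and if they saturate, her ratio will understate degradation however plentiful Insig-1 is.

I would put the reporter under a weaker promoter and establish its dose before touching Insig-1. SFFV U3 is a candidate, although its support comes from limited HeLa work and its strength needs checking in CHO cells. She can start with 50 to 500 ng per well of a six-well plate, at constant total DNA.

At each dose, she should divide the reporter's treated-to-untreated ratio by that of an unrelated GFP fusion in the same vector. The right level is the dimmest reliably measured one where this value has flattened out. If the CMV version gives the same value, it can stay.

Next she should choose an Insig-1 dose that preserves the untreated signal. A chase will then establish whether lost fluorescence reflects turnover.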